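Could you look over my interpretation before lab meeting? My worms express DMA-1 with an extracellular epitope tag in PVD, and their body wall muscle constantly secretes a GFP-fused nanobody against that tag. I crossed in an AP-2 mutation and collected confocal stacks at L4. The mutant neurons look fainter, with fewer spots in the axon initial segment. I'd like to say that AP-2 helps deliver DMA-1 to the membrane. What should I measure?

Most people would first compare mean GFP and call the difference surface receptor. But your nanobody is never washed away. It enters with DMA-1, and the internal store can outshine the membrane despite acidity and degradation. Losing AP-2 would then give faint neurons with fewer spots even if surface DMA-1 rose.

Start by finding where the wild-type light comes from. Sum punctate and diffuse GFP separately, and compare the puncta with RAB-7 for late endosomes and AP-2 for surface clusters. Bleach both pools of directly tagged DMA-1. Membrane receptor should recover by lateral diffusion and isolated vesicles poorly, although clusters can also be immobile.

Next, score total GFP and puncta per micron in each genotype. If endosomes dominate and both measures fall, suspect reduced uptake. With three parts internal signal to one part surface, a complete block dims the cell unless surface signal quadruples.

Finally, confirm that mutant muscle still secretes nanobody, and use a cytoplasmic red tag on endogenous DMA-1 to check expression and retention in the soma. Hold the delivery claim until then.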